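Dear colleague,

Laboratory stocks bring their own defects to an experiment, and we tend to attribute the consequences to whatever we changed last.

A colony of mice with slow retinal degeneration can harbor a second, recessive mutation that routine genotyping misses. Pups inheriting two copies lose their photoreceptors rapidly, making the intended mutation seem much more severe than it is.

The liver cancer line HepG2 can mislead in the opposite direction. It has hardly any RNA for the chromatin enzyme NSD1, so a knockdown probably yields only noise, and the enzyme seems unimportant. Either way, a gene's apparent importance depends on what the stock already lacks.

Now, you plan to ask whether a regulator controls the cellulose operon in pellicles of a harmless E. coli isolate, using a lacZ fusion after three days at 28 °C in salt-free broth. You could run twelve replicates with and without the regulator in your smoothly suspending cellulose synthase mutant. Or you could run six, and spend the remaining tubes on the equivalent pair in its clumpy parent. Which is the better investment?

The first design views the regulator solely through a stock with a missing part, and replication cannot remove that part's influence. The synthase deletion might magnify the regulator's effect, as the second mouse mutation does, or conceal it, as HepG2's deficiency can. You might then claim control that pellicles lack, or overlook control that they have. Genotyping won't help, since you already know the defect is there.

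In Vibrio fischeri, removing a matrix gene can give a regulator an effect on that locus's promoter that all but vanishes when matrix is made. I can only suspect something similar in your isolate, so take the second design. Grow all four strains together, homogenize whole cultures, and normalize all to protein if clumps survive. Test the interaction by two-way ANOVA on log activity, and let the cellulose-producing pair decide what you say about pellicles.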